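A brain imager would naturally assume that scaling scans to one template removes head size. However, it leaves small-headed people with an oversized striatum, the region being scored. Averaging a fixed number of its brightest points then samples only the core, and their dopamine transporter readings come out high. An irrelevant trait has passed for a healthy result.

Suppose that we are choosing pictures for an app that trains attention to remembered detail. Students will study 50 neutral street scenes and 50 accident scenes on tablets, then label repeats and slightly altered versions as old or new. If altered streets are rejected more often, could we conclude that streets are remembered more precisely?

Rejection, too, can rise without the quality being sought, favouring any set rich in the other ingredient. Here the counterpart of a small head is an original that never comes to mind. If streets are harder to retrieve, they will gain rejections, and we could select forgettable pictures for their supposed precision.

No geometric correction is available, because "new" merges retrieval failure with noticing a change. Separate them during testing:

1. Offer "old" for identical, "similar" for altered and "new" for entirely unfamiliar pictures.
2. Add unrelated foils to both sets.
3. Choose on P(similar | altered) − P(similar | foil).
4. Report the "new"-based score separately, since it may rank the sets in reverse.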